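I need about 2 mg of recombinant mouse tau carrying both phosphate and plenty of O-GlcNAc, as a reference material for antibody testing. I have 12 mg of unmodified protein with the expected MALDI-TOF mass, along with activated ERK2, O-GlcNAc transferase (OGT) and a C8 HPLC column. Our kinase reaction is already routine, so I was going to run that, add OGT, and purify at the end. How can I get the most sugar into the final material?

Run OGT first and enrich its product on C8 before adding any phosphate. OGT leaves much of the tau poorly modified, so high occupancy depends on that separation. After phosphorylation, expect no detectable enrichment, probably because the many phosphoforms obscure the sugar's small retention shift. Your order would boost glycosylation only about 1.4-fold and leave you with the crude mixture. ERK2 adds about as much phosphate whether or not the sugar is there.

Incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days. Heat at 75°C for 15 minutes, spin, and collect narrow fractions across 20–40% acetonitrile in 0.1% TFA over 25 minutes. Divide each fraction's mass gain by 203 Da to count sugars. Keep the richest fractions, then dry, desalt, redry, reglycosylate and refractionate the rest. Desalt the combined enriched pools and phosphorylate them.

The evidence is narrow, so confirm on a little mouse tau that sugar content varies across the peak and that ERK2 still works well.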